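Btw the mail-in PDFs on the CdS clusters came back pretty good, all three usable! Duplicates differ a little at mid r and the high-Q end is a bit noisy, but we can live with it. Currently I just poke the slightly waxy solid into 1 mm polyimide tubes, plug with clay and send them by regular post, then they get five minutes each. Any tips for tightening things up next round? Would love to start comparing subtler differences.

Nice, three out of three! I'd work on packing and temperature control first. Poked wax leaves voids, which cost signal and make background subtraction less consistent.

1. Dry each batch the same way, briefly under vacuum at room temperature. Variable solvent or free ligand can alter the PDF, but extra washes can turn oleate-capped magic-size clusters into larger dots. If you see new long-wavelength absorption or sharp correlations beyond 20 Å, try making them with phenylacetate.
2. Tamp small portions with a flat-ended wire into a continuous 5 to 10 mm plug. Mark its centre and keep clay well away.
3. Use one lot of tubing, and include an empty tube and a ligand or cadmium carboxylate reference.
4. Ask for 15 to 20 minutes as separate frames, with spinning if available. Quadrupling the time roughly halves counting noise, and the frames reveal beam damage.
5. Ship overnight, insulated and sealed in a bag with desiccant. Even solid magic-size clusters can switch isomer, changing the PDF at 5 to 17 Å. Cold favours the one absorbing at 311 nm and warmth the 322 nm one, so use a cold pack only for the former. Both this and the washing effect vary between labs, so compare absorption on returned tubes with some kept at home.
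6. Process everything identically, with a common Qmax. Try this on your existing duplicates, lowering Qmax to about 18 Å⁻¹. If the mismatch fades, it was probably noise; otherwise, check background scaling, then suspect the samples.

For subtle comparisons, send everything in one run, with three separately packed tubes per sample and ideally a second synthesis. Trust differences that clearly exceed the scatter among those replicates.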